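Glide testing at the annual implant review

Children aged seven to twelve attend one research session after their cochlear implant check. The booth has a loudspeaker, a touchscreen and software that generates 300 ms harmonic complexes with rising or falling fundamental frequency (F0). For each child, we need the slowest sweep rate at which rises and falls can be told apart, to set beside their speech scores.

Use an odd-one-out task whose sweeps share one F0 range. Children labeling single sweeps answer partly by pitch height, even with F0 roved, and may call steep falls "up".

1. Draw each trial's base from 100–150 Hz. Make every sweep span base to base × 2^(rate × 0.3), so height cannot separate them.
2. Play a reference of random direction, then its copy and reversal, shuffled. Ask which differed. Rove levels only ±3 dB, because odd loudness attracts responses.
3. Practice at 11 octaves/s, then shuffle rates doubling from 0.17 to 11. Steep sweeps matter because implanted children's thresholds lie around 2.5.
4. Fit Weibull functions of log rate for each target direction. Use loose Gaussian priors (floor 50 ± 10%, lapses 0 ± 30%), because children often plateau well below perfect.
5. Report the rate where d′ = z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal and P the fitted accuracy. State this convention. Higher criteria approach the plateau, and curves that never cross are unmeasurable.
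6. Plot each direction's accuracy against base and rate, since these settings rest on limited evidence.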